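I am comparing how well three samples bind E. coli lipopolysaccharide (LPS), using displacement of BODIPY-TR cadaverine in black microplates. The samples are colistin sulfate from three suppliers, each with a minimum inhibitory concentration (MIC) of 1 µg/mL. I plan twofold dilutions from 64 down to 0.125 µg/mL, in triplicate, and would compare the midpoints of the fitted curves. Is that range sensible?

Yes, go ahead. Dosing far above the MIC is risky with surfactant-like compounds carrying a single positive charge, whose signal can fall from about twice the MIC, probably because they form mixed micelles with LPS that quench the released probe. Your samples are all colistin, a polycationic peptide that does not show this decline.

Run the full series, since the upper doses help define the plateau. Subtract the fluorescence of LPS plus probe, fit a sigmoidal curve against log concentration for each supplier, and compare the midpoints with their confidence intervals.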